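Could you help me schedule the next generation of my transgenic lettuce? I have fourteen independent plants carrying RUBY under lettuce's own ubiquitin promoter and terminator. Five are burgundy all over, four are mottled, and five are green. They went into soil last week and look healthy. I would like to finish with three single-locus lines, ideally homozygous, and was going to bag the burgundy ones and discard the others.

Arrange to cross the burgundy plants, because bagging alone may leave you with almost nothing. Expect 0–50 selfed seeds each instead of the usual thousand or more. Such plants can look robust and carry yellow pollen while behaving as male steriles, although they still set seed with normal pollen.

1. Sow untransformed lettuce today and again at intervals, so that donors cover the whole flowering period.

2. Save the mottled plants. They are generally fertile, and some offspring may be evenly red. For three lines you need at least six candidates.

3. Beginning with the first open head, rub donor pollen over the burgundy plants' stigmas. Label the treated heads and gather them roughly two weeks later. Allow the rest to self. This step matters most, since flowering may be over by the time you notice empty heads.

4. Request growing space once you have counted plump seeds. A few dozen per line is realistic even with crossing.

5. Score 40–50 cross progeny per line. With k unlinked loci, 1 − (1/2)^k should be colored, which means half for one locus and three quarters for two. For selfed families, use 1 − (1/4)^k. Include pink seedlings among carriers, list mottled ones separately as probably silenced, and genotype the greens if there are too many.

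6. Verify any homozygote through its own offspring. For a harmless single insertion, the probability of none among n red selfed plants is (2/3)^n, or about 4% for eight. This cassette may yield none, so be ready to keep hemizygous stocks.

7. If color is merely your marker, start a parallel transformation using the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Those paler plants normally set seed. Do not substitute 35S, which lettuce frequently silences.

Experience covers few cultivars, and the cost of making pigment is only a suspected cause. Track survival and seed set in your own material.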